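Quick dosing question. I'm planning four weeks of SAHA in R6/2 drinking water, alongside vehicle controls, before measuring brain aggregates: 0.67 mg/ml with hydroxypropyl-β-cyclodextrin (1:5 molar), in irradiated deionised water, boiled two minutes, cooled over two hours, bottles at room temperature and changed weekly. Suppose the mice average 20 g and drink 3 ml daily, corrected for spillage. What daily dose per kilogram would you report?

SAHA dissolves poorly in water, so the cyclodextrin is there to hold its hydrophobic portion and keep it in solution. With a molecular weight of about 264, your 0.67 mg/ml is roughly 2.5 mM. Five equivalents of cyclodextrin is then about 12.7 mM, or roughly 18 mg/ml, which is a reasonable excess of carrier. The brief boil gets the drug dissolved, and the complex keeps it there as it cools.

The thing I'd consider is whether the mice actually drink that concentration all week. Hydroxamic acids can hydrolyse, but that mainly takes strong acid, strong base or prolonged heating. Two minutes of boiling followed by a week at room temperature in deionised water should cost little. Substantial precipitation would show up as cloudiness or crystals, and I wouldn't expect it with that much carrier. You have also corrected for spillage, which is the usual way that bottle measurements overstate intake.

So the straightforward calculation applies. Each mouse takes in 0.67 mg/ml × 3 ml, or 2.01 mg per day. Dividing by 0.020 kg gives 100.5 mg/kg per day.

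I'd report approximately 100 mg/kg/day of SAHA, given orally in drinking water for four weeks, and state that this was estimated from a mean body weight of 20 g and a spillage-corrected intake of 3 ml per day.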